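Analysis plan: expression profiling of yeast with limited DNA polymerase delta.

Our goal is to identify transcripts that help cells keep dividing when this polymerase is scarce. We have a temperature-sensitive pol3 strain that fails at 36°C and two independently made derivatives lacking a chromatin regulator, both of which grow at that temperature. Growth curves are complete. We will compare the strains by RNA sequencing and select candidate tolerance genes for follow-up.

Library preparation will wait until we confirm that the derivatives are still short of polymerase. We will shift wild type, parent and both scored derivatives to 36°C until parental Pol3 is depleted, then immunoblot with a loading control. Matching growth curves are insufficient, because a mutagenic, slow-growing parent can yield protein-restoring suppressors in each construction. Any derivative with restored Pol3 will be reported as such and excluded, since its transcripts cannot describe tolerance of scarcity. Derivatives with low Pol3 will proceed once adding back the regulator reverses their rescue.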